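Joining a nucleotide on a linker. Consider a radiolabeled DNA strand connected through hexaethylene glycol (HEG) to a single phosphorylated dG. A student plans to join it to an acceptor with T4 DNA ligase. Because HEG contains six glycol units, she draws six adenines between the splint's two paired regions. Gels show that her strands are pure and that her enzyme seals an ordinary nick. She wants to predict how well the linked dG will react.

The telling detail is the run of six adenines, which is longer when stacked than HEG is when fully stretched. Unpaired bases must either fit the linker's reach or loop out, and adenine stacking resists looping. The ordinary nick cannot reveal this difficulty, because it has no linker to stretch.

Spacers should therefore be matched by distance. HEG typically spans 0.79 times its extended length of 24.5 Å, or about 19 Å. A stack of n bases spans d = √[(3.3m)² + (20 sin(17.3° × m))²] ångströms, with m = n + 1. This gives about 29 Å for six bases and 18.6 Å for two.

The student should expect little product from her drawing and substitute two thymidines. If she must retain six positions, thymidines should outperform adenines by tens of times. Looping is inferred from yields and geometry rather than seen in structures, so she should confirm her choice with a gel time course, using 3.3 µM substrate, 4 µM ligase and no more than 33 µM ATP.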